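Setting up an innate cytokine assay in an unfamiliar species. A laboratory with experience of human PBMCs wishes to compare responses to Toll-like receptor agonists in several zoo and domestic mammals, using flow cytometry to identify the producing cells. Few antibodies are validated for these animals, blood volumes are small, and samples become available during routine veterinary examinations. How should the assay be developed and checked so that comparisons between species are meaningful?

I would use a small whole-blood assay, validate it in each species, and compare dose-response patterns rather than raw fluorescence, since antibody affinity differs between species. Start with TNF in monocytes, using domestic relatives to conserve zoo samples.

- Stimulate 50 to 100 µL of heparinised blood within two hours of collection, matching the delay across species. Use medium alone and three tenfold doses centred on 100 ng/mL LPS, 1 µg/mL R848 or 1 µg/mL Pam3CSK4. Incubate for four to six hours at 37 °C, adding brefeldin A (10 µg/mL) after the first hour.
- Screen antibodies with reported cross-reactivity, such as CD14 clone TÜK4, then titrate them under your fixation conditions. Include a viability dye, serum blocking and fluorescence-minus-one controls.
- Confirm that cytokine staining is inducible, ideally blocked by that species' recombinant protein, and supported by qPCR. PMA/ionomycin provides a TLR-independent control, but absent staining may still mean the antibody does not bind.
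- Check timing before calling a species a poor responder. Cytokine secreted before brefeldin A is lost to staining, so a late block can miss a brief response. The best time may vary with species and stimulus, so run an mRNA time course without brefeldin and compare block times on one draw.
- Run a human reference sample alongside, keep agonist lots constant, and record age, health, anaesthetic and blood counts. Aim for at least five animals per species.

Report background-subtracted responder frequencies and half-maximal doses where the curves allow, extending the range if necessary. With scarce blood, prioritise one agonist. Use washed cells to test whether plasma explains a difference, and fall back on RNA probe flow cytometry or qPCR of sorted cells where antibodies fail.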